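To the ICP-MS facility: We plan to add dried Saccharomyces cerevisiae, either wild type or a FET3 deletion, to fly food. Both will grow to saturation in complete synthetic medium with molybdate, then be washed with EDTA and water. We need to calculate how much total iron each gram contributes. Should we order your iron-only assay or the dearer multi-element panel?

Carryover from the medium would be most people's concern, and your washes address it.

I did pause at measuring only iron in an uptake mutant. Cells may hold an essential nutrient steady despite a damaged import system. In synthetic medium a FET3 deletion can have normal iron, with the defect showing as an unexplained rise in molybdenum. Anyone hunting such mutants should look for high Mo as well as low iron or copper.

But that misleads only when content is used to infer how well uptake works. Your calculation needs the content itself. If the mutant holds as much iron as wild type, then it contributes as much to the food, and no molybdenum value could change that sum.

Order the iron-only assay. Send weighed portions of each dried batch, and we will report micrograms of iron per gram.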